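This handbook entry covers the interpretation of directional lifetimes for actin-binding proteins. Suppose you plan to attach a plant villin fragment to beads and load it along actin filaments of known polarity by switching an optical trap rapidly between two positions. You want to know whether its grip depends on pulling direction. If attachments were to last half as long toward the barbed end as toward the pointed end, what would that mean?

It would mean that release is asymmetric under trap jumps. Attributing that to the protein alone takes another measurement. A non-cross-linked mouse dynein stalk fusion is asymmetric under jumps but not detectably so under slow ramps. For villin, this is a risk to check as follows.

1. Run slow ramps on the preparation used for jumps, so that batch differences cannot explain the outcome. Follow the complete procedure before modifying it, since the assays differ in more than speed.

2. Fix the trap and sweep the stage both ways along the filament at a nominal 5.6 pN/s. Match the settings to the grip, from about 0.025 pN/nm at 225 nm/s for weak binders to 0.06 pN/nm at 90 nm/s for strong ones.

3. Retain only attachments that start at zero force, so that every bond experiences the ramp from its beginning.

4. Fit lines to the last 200 ms before rupture. Their slopes give the actual loading rate r(F), which can differ from the nominal value.

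5. Above 0.5 pN, calculate k(F) = r(F)p(F)/S(F) for each direction. Here p is the probability density of rupture forces and S is the fraction reaching F intact. This puts ramps and jumps on the same scale of releases per second.

6. Overlay the rates wherever both assays have enough events. This is the decisive step, because comparing different forces confuses force dependence with protocol dependence. If overlap is poor, collect more before judging.

7. If the rates disagree, try changing only the jump's rise time at one plateau force, confirming that few bonds break during the rise. Movement toward ramp values with slower rises supports loading history. Unchanged rates point toward other differences, such as event selection.

8. When the protocols agree, use jumps within the compared range. When they disagree, report both and state that the asymmetry depends on protocol.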